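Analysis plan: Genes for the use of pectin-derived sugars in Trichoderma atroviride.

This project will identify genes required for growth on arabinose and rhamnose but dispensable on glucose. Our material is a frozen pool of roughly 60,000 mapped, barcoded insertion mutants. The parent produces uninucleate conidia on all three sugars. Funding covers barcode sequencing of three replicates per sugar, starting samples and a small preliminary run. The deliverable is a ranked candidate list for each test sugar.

The conventional design harvests biomass from shaken liquid, but mycelial scores can be mostly noise, correlating at roughly 0.1 between replicates. We will instead sequence new conidia from agar, anticipating roughly 0.6. Spores may help by making nuclei mixable again. Because the evidence is narrow and the cause unsettled, our pilot must show both replicate agreement and loss of known pathway mutants.

Fresh conidia from rich agar with amino acids, nucleobases and vitamins will supply the starting reference and inoculate minimal plates containing 1% sugar. After about 84 hours at 28 °C, each replicate's new conidia will be collected and mixed.

We will retain insertions in the central 90% of coding regions, requiring three reads per barcode and twenty per gene across compared samples. Gene fitness will be the mean barcode log2(final/reference relative abundance). Hits must have fitness below −1.5 and fitness/standard error below −3 against both the start and glucose, thereby excluding general sporulation defects. Genes with several supporting insertions will be confirmed first, and many genes will probably remain unscored.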